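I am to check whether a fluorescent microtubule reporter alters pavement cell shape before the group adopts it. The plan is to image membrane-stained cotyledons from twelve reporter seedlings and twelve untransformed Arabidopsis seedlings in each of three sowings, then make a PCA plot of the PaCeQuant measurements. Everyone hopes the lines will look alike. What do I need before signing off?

I must pick cells independently of the software, tracing, blind to line, every in-focus cell touching each image's diagonal. Then I'll test circularity (4π × area / perimeter²) and solidity (area / convex hull area) separately. PaCeQuant often gives smaller, smoother cells than such tracing, and extra lobing can disappear in its PCA. Perhaps it loses large, intricate cells, or perhaps sampling and tracing differ while PCA obscures a small shift. I'll sign off on lobing only if plant-level confidence intervals from my tracings rule out a change that matters.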